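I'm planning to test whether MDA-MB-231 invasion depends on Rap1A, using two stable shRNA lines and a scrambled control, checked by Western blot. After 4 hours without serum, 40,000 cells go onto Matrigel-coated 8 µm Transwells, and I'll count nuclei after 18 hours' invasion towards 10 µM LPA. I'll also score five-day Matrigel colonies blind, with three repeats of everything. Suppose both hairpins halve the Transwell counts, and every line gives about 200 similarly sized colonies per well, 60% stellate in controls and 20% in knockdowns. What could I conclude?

Let's ask what else could put half as many nuclei under the membrane. Sick or slowly growing cells could do it, and might also fail to extend stellate branches. To explain the Transwell result that way, we would need to lose about half the functioning cells within a day. Our colonies test this: every line makes about 200, of similar size, over five days. Assuming equal seeding, a defect that large should leave fewer or smaller colonies. Survival could differ somewhat without serum, but a twofold loss confined to that short period is unlikely, and it wouldn't explain why equally well-grown colonies change shape. We go from about 120 stellate colonies to 40, with the total unchanged.

Next we consider off-target effects. Two independent hairpins would have to produce the same unintended phenotype in both assays, which is unlikely if the Western confirms knockdown in each. We should make sure the antibody distinguishes Rap1A from its close relative Rap1B. Rescue with hairpin-resistant Rap1A would strengthen the assignment, but the two hairpins already give us good evidence.

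We should also consider whether we have merely weakened chemotaxis towards LPA. That could contribute to the Transwell result, but the colonies lose their invasive shape without an imposed LPA gradient, so it is unlikely to be the whole explanation.

We can therefore conclude that Rap1A is needed for efficient MDA-MB-231 invasion through Matrigel towards LPA and for stellate outgrowth in three dimensions, with no evident loss of colony formation or growth. The dependence is partial as measured, since the remaining invasion could reflect residual Rap1A or other pathways. We haven't separated adhesion, motility and matrix degradation, and uncoated Transwells would be the natural next step if we want to know how much is a general migration effect.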